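**Periodate can miss PNAG-dependent biofilms**

Some Staphylococcus epidermidis biofilms that depend on poly-N-acetylglucosamine (PNAG, also called PIA) survive standard periodate treatment, yet detach with the PNAG-cleaving enzyme dispersin B. Even heavy PNAG producers can resist periodate.

One biofilm can depend on both PNAG and protein, so testing only periodate and proteinase K can mislabel a mixed matrix as protein-only. A working positive control does not prevent this, because periodate can remove most of a reference biofilm while missing other PNAG-dependent ones.

One untested explanation is that periodate opens sugar rings without cutting the backbone. Alternatively, it may oxidize too little PNAG in some strains.

**Type the matrix with dispersin B**

Treat washed microtiter biofilms with 200 µl of dispersin B at 20 µg/ml in Tris or water for 30 minutes at 30°C. Rinse, then compare crystal violet staining with matched enzyme-free wells, which must stain well above background. If removal exceeds replicate variation, record PNAG dependence, whatever periodate does.

Treat parallel wells with proteinase K at 100 µg/ml in 20 mM Tris, 100 mM NaCl, pH 7.5, for two hours at 37°C. If each enzyme removes biofilm, even partly, record a mixed matrix.

**Where periodate resistance occurs**

The problem is established for some clinical isolates grown in tryptic soy broth and treated for two hours at 37°C with 10 mM sodium metaperiodate in water or 50 mM sodium acetate, pH 4.5. Results differ between labs for unknown reasons, and some see no resistance.

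**Check your strains before relying on periodate**

Treat replicate wells with periodate or dispersin B, each against its own buffer. Include PNAG-dependent ATCC 35984 and a known PNAG-independent biofilm as controls. If only dispersin B works, periodate is missing PNAG dependence, whatever the cause, so use dispersin B. If both work, periodate is adequate for that strain under those conditions. If only periodate works, do not infer PNAG, because periodate also attacks other sugars. If neither works, leave PNAG dependence unresolved.

**When you can skip dispersin B**

Periodate and proteinase K suffice for strains that pass this check. You can also skip dispersin B when asking only whether protein contributes, or when a strain lacks the ica genes for PNAG synthesis and is negative on an anti-PNAG blot.

Otherwise, use dispersin B. Until you can, report a periodate-resistant, protease-sensitive biofilm as "protein contributes; PNAG undetermined, possibly mixed".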